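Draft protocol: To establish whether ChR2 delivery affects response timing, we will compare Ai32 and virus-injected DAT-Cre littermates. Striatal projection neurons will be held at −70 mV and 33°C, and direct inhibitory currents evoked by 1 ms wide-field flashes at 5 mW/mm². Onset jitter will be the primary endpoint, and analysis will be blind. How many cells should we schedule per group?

Comments: The design asks a measure of spread to stand for timing as a whole. Spread is blind to anything that displaces all trials equally, however many observations are collected.

The known effect of the reporter at this connection is just such a displacement, presumably from weaker expression. A calculation assuming, say, doubled jitter would chase an effect that is unlikely to exist. The resulting null could then be misread as showing that delivery has no effect on timing.

Expect Ai32 to lengthen mean latency while jitter remains similarly low, and size the experiment accordingly.

1. Record pilot cells from both groups, with identical flashes 30 seconds apart.
2. Find the onset in each sweep, then calculate each cell's mean and standard deviation.
3. Make mean latency the primary endpoint, and choose cell numbers from the pilot offset and the variation between cells and animals.
4. Decide what jitter difference would matter, and schedule enough cells for a confidence interval that narrow.
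5. Run separate Mann–Whitney tests, anticipating shifted latencies and overlapping jitter values.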